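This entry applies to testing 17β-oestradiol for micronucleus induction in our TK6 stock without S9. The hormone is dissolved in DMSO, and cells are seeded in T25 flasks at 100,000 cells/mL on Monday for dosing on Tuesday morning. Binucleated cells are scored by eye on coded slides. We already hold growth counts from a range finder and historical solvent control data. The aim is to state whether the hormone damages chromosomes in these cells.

1. Leave oestradiol on one set of flasks for 48 hours, until Thursday. Treatment ending on Wednesday can miss its effect despite adequate toxicity and a full recovery, possibly because arrested cells have yet to divide in its presence.
2. Treat two other sets for 4 and 23 hours, with matched controls for all three. The 48-hour timing has thin support, and these sets let you check its contribution.
3. Wash each set when treatment ends, then add 4.5 µg/mL cytochalasin B for 23 hours to mark dividing cells. The final harvest falls on Friday.
4. Space concentrations closely up to about 75 µM for both longer treatments, since the second day adds little toxicity.
5. Count parallel flasks lacking cytochalasin B to confirm that the top concentration roughly halves doublings, calculated as log2(final count/initial count). Prevent overgrowth by staying below one million cells/mL, and correct for dilutions.
6. Accept a significant, concentration-related increase above historical limits at acceptable toxicity in any set, ideally across three experiments. A negative requires all three sets to be valid and negative.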